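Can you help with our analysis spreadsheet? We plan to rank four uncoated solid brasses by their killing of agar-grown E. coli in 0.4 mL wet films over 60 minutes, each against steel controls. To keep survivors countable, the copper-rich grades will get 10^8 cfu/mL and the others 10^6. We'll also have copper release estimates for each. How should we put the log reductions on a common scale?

You will have unequal populations on materials that go on supplying their agent throughout the test. Normalising to agent per cell makes sense for a closed supply. For an open one, it can correct for a handicap that never existed.

If you credited the copper-rich grades for facing a hundred times more cells, you could inflate their advantage by logs. On copper itself, E. coli can show much the same log reduction from 10^5 to 10^9 cfu/mL, probably because of ion replacement and contact killing. Results differ among laboratories, though, and I can only suspect that brass behaves likewise.

Enter plain R = log10(control count / brass count), with no binding correction, and mark coupons without survivors as lower bounds. Keep timing and agar growth identical, since both matter on copper, where liquid-grown cells survive better.

Before ranking, run each brass at 10^6, 10^7 and 10^8 side by side, with at least three independent cultures. Regress R on log10 density. If the slope's confidence interval excludes a shift large enough to reorder the grades, compare the values directly. Otherwise, rank them at one shared density.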